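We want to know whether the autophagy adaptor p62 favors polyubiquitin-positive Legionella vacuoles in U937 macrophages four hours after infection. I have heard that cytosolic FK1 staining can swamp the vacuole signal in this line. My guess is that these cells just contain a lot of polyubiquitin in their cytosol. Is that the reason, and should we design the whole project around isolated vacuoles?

Your explanation is possible, but it has not been demonstrated, and staining or imaging conditions could also be responsible. The effect itself rests on one lab's remark. Others see rings in intact U937 cells with FK1.

Test yours, since overlooked rings would make p62-positive vacuoles seem ubiquitin-free. Compare wild-type and dotA infections at 1–2 hours, plus a secondary-only control, using one unsaturated exposure. Isolation is worth attempting if background from FK1 buries the wild-type signal. Plan on intact cells, and proceed with p62 once wild type shows distinct rings and dotA almost none.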